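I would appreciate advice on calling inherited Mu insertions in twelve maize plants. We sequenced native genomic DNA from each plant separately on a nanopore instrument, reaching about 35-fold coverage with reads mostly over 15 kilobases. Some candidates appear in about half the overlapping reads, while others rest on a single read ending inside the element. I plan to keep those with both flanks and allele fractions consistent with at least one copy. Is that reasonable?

PCR anchored in a transposon recovers different junctions very unequally, though reproducibly, which is why such data need either-end calling backed by independent pools. You sequenced native DNA, so that amplification bias is absent and your filter is appropriate.

Require several reads crossing the element into both flanks, and check the consensus for the nine-base duplication. Divide insertion-bearing reads by all reads spanning the site, expecting roughly one half for heterozygotes and nearly one for homozygotes. Set aside single-read candidates as possible chimeras or somatic events, and confirm important insertions in progeny.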